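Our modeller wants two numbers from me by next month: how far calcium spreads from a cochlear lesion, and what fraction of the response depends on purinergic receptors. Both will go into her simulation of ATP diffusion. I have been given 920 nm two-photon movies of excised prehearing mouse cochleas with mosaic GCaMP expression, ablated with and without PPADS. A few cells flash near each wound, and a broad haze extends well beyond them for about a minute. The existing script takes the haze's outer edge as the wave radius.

I should ablate GCaMP-negative littermates before handing over either number. Injured epithelium can brighten without indicator, with similar duration and PPADS sensitivity, so the script could inflate her radius and pass off an optical change as a drug effect on calcium. The evidence for this is limited and its relative size is unknown, so I must measure it here.

I need several animals, because it appears only intermittently. Age, turn, depth, laser power, gain and lesion size must all match.

GFP staining will show me which cells express GCaMP, and I will outline those separately from the haze on standard-deviation projections. For both genotypes, I will subtract quiet background and plot ΔF = F − F₀ against distance, with F₀ from the 30 seconds before ablation. Ratios would exaggerate the dim negatives.

Her radius will end where responses stop following expressing cells and clearly exceeding negative tissue. The purinergic fraction will come from those cells, using fresh-site PPADS pairs within each cochlea and drug-free pairs for order. I will supply it only if their drop in ΔF exceeds the drop in negatives.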